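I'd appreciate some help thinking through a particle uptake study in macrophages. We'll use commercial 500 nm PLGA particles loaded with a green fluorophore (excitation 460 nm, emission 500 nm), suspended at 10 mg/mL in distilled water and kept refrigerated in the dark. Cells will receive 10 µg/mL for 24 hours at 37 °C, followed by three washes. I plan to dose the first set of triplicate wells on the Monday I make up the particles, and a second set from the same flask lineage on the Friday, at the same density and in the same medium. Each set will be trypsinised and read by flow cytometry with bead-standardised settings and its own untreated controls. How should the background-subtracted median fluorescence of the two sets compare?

The signal depends on how much particle-derived dye each cell holds and how brightly it fluoresces. Dose, exposure, cell density and instrument response are matched, so the main systematic difference is that Friday's stock has spent four days in water.

The stock could conceivably dim through bleaching, polymer breakdown or dye leakage. To matter, the loss would need to approach ordinary variation between days, roughly 10 to 20 percent. Darkness prevents bleaching, and PLGA hydrolysis generally takes weeks even at 37 °C and is far slower in a refrigerator, where the polymer is glassy. Dyes loaded into such particles are usually hydrophobic, so little should partition into a small volume of cold water without protein or lipid to receive it. Any leakage is more likely during the 24 hours in warm medium, which both sets experience equally.

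Settling or aggregation could also alter the delivered dose. Particles of 500 nm will settle somewhat over four days, but distilled water preserves their electrostatic repulsion, so they should redisperse readily. Resuspending the stock thoroughly in the same way before each dosing makes a substantial difference unlikely.

The two sets should therefore give about the same background-subtracted median fluorescence, probably within roughly 10 to 20 percent, with no appreciable systematic fall on Friday. A small difference in either direction is more likely to reflect the state of the cells or pipetting than the age of the suspension.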